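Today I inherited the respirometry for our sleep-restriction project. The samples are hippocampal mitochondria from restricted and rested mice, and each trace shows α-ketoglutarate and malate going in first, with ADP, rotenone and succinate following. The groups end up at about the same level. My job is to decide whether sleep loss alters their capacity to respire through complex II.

Succinate rates depend on what went in before rotenone. Our α-ketoglutarate may have suppressed both groups and hidden a difference, probably by favouring oxaloacetate, which inhibits complex II. Glutamate helps remove oxaloacetate, so I will rerun with 10 mM glutamate and 2 mM malate instead. I will add 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate, then compare plateaus. Evidence for the effect is sparse, so each preparation also gets the original mixture as a check. I cannot claim similar capacity until the glutamate runs agree.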